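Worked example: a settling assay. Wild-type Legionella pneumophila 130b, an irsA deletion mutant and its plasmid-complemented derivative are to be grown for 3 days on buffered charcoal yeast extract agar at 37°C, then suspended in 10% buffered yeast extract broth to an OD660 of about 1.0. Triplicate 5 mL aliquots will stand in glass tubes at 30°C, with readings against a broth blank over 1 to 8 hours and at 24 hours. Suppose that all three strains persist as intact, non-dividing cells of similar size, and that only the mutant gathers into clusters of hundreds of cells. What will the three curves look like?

The tubes stand undisturbed, so OD660 reports the cells remaining in the light path. A fall could mean that cells have sunk or that they have burst, which is worth considering in dilute broth. For lysis to explain a difference, however, the mutant would have to lose many more cells than the other strains. Here all three stay intact, and none divides, so the curves reflect clumping and settling.

By Stokes' law, settling speed rises with the square of particle radius. As a rough estimate, a single bacterium sinks a few tenths of a millimetre per hour at most. A cluster of several hundred cells sinks tens of times faster, at several millimetres to a centimetre per hour. The liquid column is only a few centimetres tall, so clusters can clear much of it within hours, whereas single cells move only millimetres in a day.

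The wild-type curve will therefore stay close to 1.0 through the first 8 hours, with at most a modest decline by 24 hours. The complemented strain will follow it closely. The mutant curve may lag briefly while clusters form, then drop steeply and reach a low value by 24 hours, leaving clearer broth above a visible sediment. Its exact timing and final level depend on how quickly clusters form and how many cells remain single.

This pattern shows that losing irsA promotes autoaggregation and that restoring the gene reverses it.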